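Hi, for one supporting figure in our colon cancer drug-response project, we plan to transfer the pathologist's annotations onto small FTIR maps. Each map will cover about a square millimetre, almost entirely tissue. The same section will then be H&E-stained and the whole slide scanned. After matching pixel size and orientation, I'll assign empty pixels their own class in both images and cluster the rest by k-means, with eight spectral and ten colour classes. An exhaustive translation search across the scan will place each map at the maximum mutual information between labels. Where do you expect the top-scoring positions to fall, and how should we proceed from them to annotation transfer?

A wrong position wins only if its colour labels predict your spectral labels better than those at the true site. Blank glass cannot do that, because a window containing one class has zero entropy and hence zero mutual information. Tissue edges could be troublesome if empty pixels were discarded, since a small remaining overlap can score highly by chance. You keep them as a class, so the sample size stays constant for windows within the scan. But does giving glass its own class stop tissue from being matched to it? Mutual information ignores what labels mean. If a section edge or lumen roughly follows a boundary between your spectral domains, some spectral classes predict glass and the others predict tissue. In a window half on glass, that physically impossible pairing can earn up to one bit, without any empty pixels in the map. The true position need not do better, since spectral and colour clusters may divide tissue quite differently, and a whole slide offers a great many edges and holes to try.

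There is a real risk, then, that the top positions will fall on windows mixing glass and tissue, although I cannot calculate how often. Before transferring anything, change the search so that the empty masks must agree. At each position, count the pixels that are empty in exactly one image, and rank by mutual information only where that fraction is small, allowing a little for staining damage. Transfer the annotations once an overlay at the new maximum shows individual glands and vessels lining up.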